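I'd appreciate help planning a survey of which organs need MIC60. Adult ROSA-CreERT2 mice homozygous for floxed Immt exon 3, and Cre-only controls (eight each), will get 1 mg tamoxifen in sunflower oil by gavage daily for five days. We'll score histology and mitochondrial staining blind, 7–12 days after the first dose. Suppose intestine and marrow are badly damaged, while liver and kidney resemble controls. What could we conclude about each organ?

Your Cre-only mice, given the same tamoxifen, account for an important alternative explanation. Tamoxifen and activated CreERT2 can themselves injure gut and marrow, but they would have to do much more harm in the floxed mice to explain your result. With matched Cre copy number and background, that is unlikely, so severe damage beyond the controls can reasonably be attributed to Immt deletion.

The comparison between organs is less secure, because it assumes that the same dosing removes the same amount of protein everywhere. Recombination varies among tissues and cell types, and your controls cannot reveal that. Liver usually recombines well, whereas kidney may be more mosaic. Even complete deletion only stops new supply. Intestinal epithelium renews in roughly three to five days and many marrow progenitors divide rapidly, diluting their existing MIC60. Adult hepatocytes and tubular cells rarely divide, so they must lose it by degradation, and assembled inner membrane complexes can be long-lived.

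That difference is easily large enough to matter. You are sampling only three to eight days after the last dose. If the half-life were roughly a week, as an illustration, about 30–50% would remain even with complete deletion on the first day. That could well sustain normal histology and mitochondrial staining.

You could therefore conclude that intestine and marrow need MIC60 for normal maintenance, although some marrow damage could be secondary to gut failure and systemic illness. For liver and kidney, you could say only that no damage was detectable by days 7–12, leaving their requirement unresolved. Measure recombination and MIC60 protein in each organ, ideally with cell-level staining, and examine cristae by electron microscopy. Since gut and marrow disease will probably prevent longer follow-up, use AAV8-TBG-Cre for hepatocytes and an inducible tubular Cre for kidney, following them for weeks to months after confirming protein loss.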